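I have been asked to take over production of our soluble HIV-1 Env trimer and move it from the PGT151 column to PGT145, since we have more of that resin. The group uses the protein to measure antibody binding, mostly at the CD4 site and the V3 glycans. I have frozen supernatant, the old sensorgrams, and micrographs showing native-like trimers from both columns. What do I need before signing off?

My first thought is that PGT145 binds the apex, so our epitopes are safe. But it picks entire trimers, with all their other glycans, and micrographs cannot distinguish those populations. Apex selection can lower VRC01 and PGT121 binding relative to PGT151 or 2G12 selection. That direction rests on one genotype, so I need my own measurement. I will divide one harvest among those three columns, run the same size exclusion, and compare every major epitope cluster at equal trimer capture. I must not normalize to VRC01, since it may move too.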